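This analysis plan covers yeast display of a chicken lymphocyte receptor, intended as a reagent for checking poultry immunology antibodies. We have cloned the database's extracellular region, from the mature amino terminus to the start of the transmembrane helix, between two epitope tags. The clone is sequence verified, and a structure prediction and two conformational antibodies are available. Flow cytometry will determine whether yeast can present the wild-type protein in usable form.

An extracellular annotation describes membrane topology, so it can include hydrophobic residues beyond the fold. Even a dozen or so can strongly dim both tags and nearly abolish conformational binding, probably through intracellular retention. Our present clone alone therefore cannot establish whether the wild-type fold is usable.

We will inspect both ends against the prediction and build versions with and without each hydrophobic overhang. Exon junctions will suggest cuts, and structural cysteines and needed epitopes will be preserved. All versions will omit the native signal peptide.

Each will undergo three independent inductions, with voltages set on a separate, well-displayed control because untrimmed signals may be faint. For each tag and antibody, we will divide geometric mean fluorescence by the trimmed construct's value. Reductions in both tags will indicate poorer display, a larger antibody reduction will suggest poorer folding too, and isolated C-terminal tag loss will suggest truncation.

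After confirming that heating reduces antibody binding, we will advance the best-binding, best-displayed version. The precedent is one mammalian protein, so this comparison must establish the effect here.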